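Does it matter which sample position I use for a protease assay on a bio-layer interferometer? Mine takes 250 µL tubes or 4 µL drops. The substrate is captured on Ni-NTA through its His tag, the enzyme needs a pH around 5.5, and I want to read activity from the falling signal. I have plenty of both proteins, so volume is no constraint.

Yes, it matters. At that pH, tagged protein leaches off the sensor in a tube, and the decline masquerades as digestion. In a 4 µL drop, net leaching essentially stops, probably because the protein rebinds.

After loading, wash for 60 seconds in a tube, then for 30 seconds in a fresh drop. Replace that drop with protease in the same buffer and take the initial slope. Expect a level baseline once the transfer shift settles, and do not subtract tube drift. This has had limited testing, so verify it with a buffer-only drop.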